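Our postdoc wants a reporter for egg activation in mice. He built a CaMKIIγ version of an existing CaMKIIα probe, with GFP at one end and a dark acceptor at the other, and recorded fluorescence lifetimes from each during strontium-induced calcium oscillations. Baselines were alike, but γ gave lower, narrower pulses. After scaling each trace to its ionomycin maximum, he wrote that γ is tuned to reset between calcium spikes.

This conclusion has to wait until both probes have been sized. A tag layout that suits one isoform can disturb another's assembly, as seems to occur with Green Camuiβ. CaMKII stays active through phosphorylation between adjacent subunits, so a poorly assembled probe should reset early. Dividing by the ionomycin maximum leaves that defect in place. The β evidence comes from cell-line lysate, and γ needs its own tests.

1. Begin with size-exclusion chromatography, which matters most. Express each probe and its singly tagged counterpart in separate HEK293 dishes for two days. Sonicate in buffered saline, ultracentrifuge, and apply the supernatant to Superose 6, exciting at 475 nm and reading at 507 nm. Compare the area near the reference peak with the area eluting later, which represents smaller species. Check for cleavage on a denaturing gel.

2. Confirm by fluorescence correlation spectroscopy on lysates, with a monomeric control. Obtain the diffusion time T from G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], using beads to measure the lateral and axial focal radii w and z. Under two-photon excitation, D = w²/(8T). Holoenzymes should be near 10 µm²/s and truncated monomers near 60, although his own controls take priority and one fitted value can conceal a mixture. Titrate in untagged γ by coexpression to test coassembly, which native egg subunits might also provide.

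3. Image two mutants. One unable to bind calmodulin should be silent, and one lacking the autophosphorylation site should give narrower pulses. If the pulses are unchanged, the probe may already lack sustained activity.

4. If assembly is faulty, alter linkers, relocate tags or add untagged subunits, then redo the sizing and egg recordings. A gap that closes with repair suggests an artefact. Pulse heights will still require calibration, because they depend on fluorophore arrangement.

Until then, he can say that the probes differ and that assembly may be why.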